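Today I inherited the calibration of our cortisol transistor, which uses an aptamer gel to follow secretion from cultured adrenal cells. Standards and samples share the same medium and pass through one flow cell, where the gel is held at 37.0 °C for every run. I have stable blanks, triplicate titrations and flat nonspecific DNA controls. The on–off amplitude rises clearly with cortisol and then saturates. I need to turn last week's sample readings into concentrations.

A hasty conversion could get the direction wrong if the samples had been read at a different temperature from the standards, since temperature can alter an aptamer's refolding enough to erase or invert its signal. Our gel is always at 37.0 °C, however, and it responds strongly there. The polarity I have is the one that applies, and a temperature series would add nothing.

I will subtract the blank, fit R = Rmax·c/(KD + c), and calculate each concentration as c = KD·R/(Rmax − R). Samples near saturation will be diluted and reread.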